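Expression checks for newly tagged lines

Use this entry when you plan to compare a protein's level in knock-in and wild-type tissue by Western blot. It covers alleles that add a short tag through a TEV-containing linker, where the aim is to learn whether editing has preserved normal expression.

1. Lyse without SDS, heat or iodoacetamide, so TEV can work.
2. Treat each genotype with TEV and, separately, vehicle. Attached tags can mimic depletion: N-terminally tagged mouse brain GluA2 blots weakly until cleavage restores wild-type signal. The mechanism is unresolved, and other proteins may differ.
3. Denature and blot together, probing a retained epitope so the product stays detectable.
4. Check for one normal-sized band, no tag signal and unchanged wild type, since faulty digests mislead.
5. Take abundance from the cleaved lanes. If it remains low, confirm by another method.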